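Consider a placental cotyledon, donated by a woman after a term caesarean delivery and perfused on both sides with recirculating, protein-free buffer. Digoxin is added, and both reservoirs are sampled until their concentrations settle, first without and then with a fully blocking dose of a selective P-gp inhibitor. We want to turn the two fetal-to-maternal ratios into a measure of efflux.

Let D be passive clearance and E be effective P-gp clearance. Net fetal entry is D × Cm − (D + E) × Cf, where Cm and Cf are maternal and fetal concentrations, both unbound here. At steady state, Cf/Cm = D/(D + E). Inhibition removes E, so the inhibited ratio divided by the baseline ratio equals 1 + E/D.

A mouse placenta would need another term, because digoxin apparently evades P-gp through gap junctions between two syncytial layers. This tissue is human and has one layer. Keep digoxin, divide the ratios, and subtract one to obtain efflux relative to diffusion.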